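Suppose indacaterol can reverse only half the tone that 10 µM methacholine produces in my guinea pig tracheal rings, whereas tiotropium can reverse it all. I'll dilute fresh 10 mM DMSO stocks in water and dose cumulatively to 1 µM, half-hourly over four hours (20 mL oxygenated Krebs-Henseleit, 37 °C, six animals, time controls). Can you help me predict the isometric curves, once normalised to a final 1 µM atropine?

I'm picturing the muscle sitting in warm, oxygenated Krebs, pulling steadily against methacholine and receiving a new dose every half hour. Does it notice the accumulating DMSO? Going from 10 mM to 1 µM is a 10,000-fold dilution, so it finally sees about 0.01%, or 2 µL in the whole bath. Effects on tone generally need at least tens of times more, so I can dismiss that. The tissue may also lose some tone over four hours, but your time controls measure this and let you correct for it.

Next I wonder whether it finishes responding before each new dose arrives. Indacaterol should have produced most of its effect within 30 minutes. Tiotropium binds slowly at very low concentrations and barely lets go, so early doses may still be taking effect when the next is added. That can steepen its curve and put the midpoint somewhat above the equilibrium value, but it won't lower the maximum, because binding is fast at the higher concentrations.

Finally the muscle meets atropine. At 1 µM, roughly a thousand times its dissociation constant, it makes 10 µM methacholine feel like roughly 10 nM, removing essentially all the cholinergic tone. An indacaterol ring still has half its contraction to lose, while a tiotropium ring has none. Both reach essentially the same floor, so normalising preserves the difference between the drugs.

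Taking pre-dose tension as 0% and post-atropine tension as 100% relaxation, I'd expect two sigmoid curves against log concentration. Indacaterol should rise to about 50%, with its trace dropping through the remaining half when atropine is added. Tiotropium should rise more steeply, probably around the low nanomolar range, and plateau near 100% well before 1 µM, with atropine adding almost nothing. The time controls should stay mostly contracted until atropine relaxes them fully.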